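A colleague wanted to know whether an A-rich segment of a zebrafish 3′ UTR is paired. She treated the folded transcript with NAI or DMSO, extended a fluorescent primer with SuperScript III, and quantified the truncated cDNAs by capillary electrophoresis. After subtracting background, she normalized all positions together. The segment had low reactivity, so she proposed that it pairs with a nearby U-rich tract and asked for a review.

Her signal comes from truncated cDNAs, so this assay counts reverse-transcription stops. Weak adenine signal is a concern when NAI adducts are read as mutations by TGIRT-III, where even unpaired adenines can look protected. She used neither that enzyme nor that readout, and flexible adenines generally respond strongly to NAI in stop assays. Her shared normalization is therefore appropriate, and the quiet segment is reasonable evidence of constrained nucleotides. She should go ahead and fold the transcript with all her reactivities, adenines included, to see whether the proposed helix is supported.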